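RNA-loaded 1 µm oligo(dT) magnetic beads clump within minutes in deionized water, even with vigorous stirring. Clumps reach several micrometres and form faster at higher bead concentrations. Yet the same beads stay single when stirred in high-salt lysis/binding buffer containing the detergent SDS. Salt screening alone predicts the opposite, so treating water as a single-bead reference can mean measuring clumps instead. Clumps are easier to capture magnetically, so water tests can overstate separator performance.

**What should I do?**

Size loaded beads and test separators in lysis/binding buffer. Use 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, at pH 7.5.

Probe-sonicate before each test and after storage, delivering 52.3 kW/m³ to 0.4 L for 1 minute. Refrigerated or frozen beads clump even in this buffer, and stirring does not reliably redisperse them. Sonication restores nearly single-bead size, but clumping returns in water. This dose may release some oligo(dT) but preserves binding capacity. It could damage bound RNA, so sonicate before loading if you need intact RNA.

**Why does this happen?**

Bound RNA possibly links the beads, but coupling oligo(dT) could instead leave the surface sticky. Protection by adsorbed SDS is an untested explanation for the buffer's effect, which could also come from salt or pH.

**How far does this hold?**

The effect is established for lab-coupled oligo(dT)25 Dynabeads MyOne carrying purified polyadenylated RNA of about 900 bases, at up to about 4 g/L of beads. Do not assume that beads stay single with other coatings or RNAs, or in real lysates, wash buffers or elution buffers.

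**What if my materials differ?**

Wash loaded beads thoroughly into water and process buffer separately, since leftover detergent could hide clumping. Sonicate and stir both alike at your highest working concentration. Measure size immediately and at 5 and 20 minutes, diluting each in its own liquid, and compare with the nominal diameter. If only water gives clumps, use buffer. If buffer gives clumps, track size throughout each run. If neither does, water is acceptable for sizing at that concentration and duration. This detects clumping without identifying its cause.

**When is the usual approach right?**

Water is a valid reference for freshly dispersed plain carboxyl MyOne beads at about 0.65 g/L, but they do not predict how loaded beads behave. In the buffer above, stirring alone keeps freshly dispersed loaded beads single during short runs. For tests needing single loaded beads, use that buffer and sonicate first.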